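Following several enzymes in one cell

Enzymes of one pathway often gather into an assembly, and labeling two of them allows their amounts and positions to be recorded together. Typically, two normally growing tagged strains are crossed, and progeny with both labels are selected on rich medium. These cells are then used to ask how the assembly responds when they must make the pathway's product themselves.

Test the combination first, because neither healthy parents nor known binding partners establish its safety. Yeast tolerates a C-terminal tag on Arg2 or Arg5,6, but both together can cause arginine dependence, despite cleavage that should spare Arg2's partner from tagging. The vulnerable pair can differ between genotypes, although evidence is limited to one background.

In every genotype, spot washed untagged, single-tagged and double-tagged cells in tenfold dilutions from OD 0.5 onto rich, minimal and product-supplemented minimal agar. If only the double requires the product, use the singles separately, or retag and test again.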